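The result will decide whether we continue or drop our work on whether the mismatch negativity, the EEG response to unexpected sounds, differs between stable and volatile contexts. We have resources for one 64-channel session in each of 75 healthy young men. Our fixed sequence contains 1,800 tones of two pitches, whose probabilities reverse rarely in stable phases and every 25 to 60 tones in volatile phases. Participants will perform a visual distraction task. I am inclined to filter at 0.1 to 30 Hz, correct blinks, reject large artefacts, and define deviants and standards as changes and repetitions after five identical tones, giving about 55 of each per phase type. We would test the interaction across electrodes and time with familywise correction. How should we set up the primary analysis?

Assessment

The interaction is a difference between two difference waves, so it carries noise from four averages while probably being much smaller than the mismatch negativity itself. Assuming single-trial noise of 10 microvolts, 55 trials per average give an error of 2.7 microvolts per person and 0.31 across 75 people. A plausible interaction of 0.5 microvolts would yield a t value near 1.6, far below a corrected threshold, even before artefact rejection.

Requiring five identical tones causes much of that scarcity. Expectation builds gradually, and changes after two repetitions already evoke a mismatch response. Admitting them could plausibly double or triple the count, which can be checked from the fixed sequence. Doubling pays off unless the average effect shrinks by about 30%. Shorter runs may be commoner in volatile phases, however, so adaptation could imitate a context effect unless run lengths are balanced.

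Filtering at 0.1 Hz also removes only part of the slow drift. Skin and electrode potentials just above that frequency survive, often below rejection thresholds, and few trials are available to average them away. A 1 Hz cutoff removes much more while retaining most of a response lasting about 100 milliseconds. It can distort large, slow components, but these should be modest with attention diverted. If noise fell to 7 microvolts with 150 trials, the same interaction would give a t value near 3.8.

Residual blinks are less concerning. They are unlikely to follow both tone type and phase during a visual task, so correction and rejection should suffice.

The proposed settings thus carry a substantial risk of ending the project on a false negative. The primary analysis should be fixed in advance with a 1 to 30 Hz filter and with deviants and standards defined after at least two identical tones, keeping the artefact handling and familywise correction. Preceding run lengths should be weighted equally across conditions. Better sensitivity is likely, although the size of the gain is uncertain.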